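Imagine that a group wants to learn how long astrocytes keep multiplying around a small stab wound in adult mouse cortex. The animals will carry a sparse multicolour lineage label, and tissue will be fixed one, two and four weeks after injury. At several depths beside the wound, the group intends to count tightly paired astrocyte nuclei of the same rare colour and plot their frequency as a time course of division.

Question 1. Why might this time course mislead?

Answer. Proximity does not date a division. In healthy mouse cortex labelled at embryonic day 15, roughly one protoplasmic astrocyte in five sits in a sister doublet from postnatal day 4 to 21, despite falling proliferation. Whether injured adult tissue behaves similarly is not established, so the group should check.

Question 2. How should they check?

Answer. They should give repeated EdU doses across the final 48 hours, because a single pulse misses divisions, and confirm uptake in each animal's gut. They should then score doublets and single astrocytes at every time and depth being compared. This tests the count as a proliferation measure without explaining why pairs might last.

Question 3. Which readout should they adopt?

Answer. Doublets can serve as a rough proxy, in the tested conditions only, if most are EdU-positive, they are positive far more often than single cells, and their frequency follows overall labelling. Failing any of these, the group should plot EdU or Ki67 fractions and describe doublets separately as spatial arrangement.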